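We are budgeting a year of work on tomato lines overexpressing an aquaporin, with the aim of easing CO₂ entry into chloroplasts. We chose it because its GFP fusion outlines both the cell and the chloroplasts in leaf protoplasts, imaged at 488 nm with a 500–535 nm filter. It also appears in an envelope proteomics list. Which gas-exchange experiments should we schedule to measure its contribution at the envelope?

Schedule a microscope session before making the lines, because their rationale depends on outlines that may be autofluorescence. Although chlorophyll peaks in the red, chloroplasts can show green rims through your filter. The proteomics offers little reassurance, as plasma membrane can contaminate envelope preparations.

View nonexpressing protoplasts under matched conditions to gauge your background, since evidence on its size is sparse. Then base your decision on green-channel lifetimes from the rim, the chloroplast interior and the labeled plasma membrane. A genuine rim should resemble that membrane's GFP, normally 2–3 ns, whereas autofluorescence generally decays sooner. Spectral unmixing against GFP and unlabeled chloroplasts can substitute. Also reimage at wavelengths optimized for GFP, checking that the cell outline remains bright.

If the rim vanishes or lacks GFP's signature, recast the project around the plasma membrane. If it passes, confirm the membrane by immunogold or markers, then compare mesophyll conductance in overexpressors and controls using gas exchange with carbon isotope discrimination. Even a correctly localized aquaporin may leave conductance unchanged.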